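To measure autophagy, the cell's recycling of its own contents, one blocks degradation and counts the fluorescent spots that accumulate. Prolonged treatment can change the count even in autophagy-deficient cells, perhaps by disturbing other pathways. Any additional spots are then mistaken for recycling.

To trace a vanishing Golgi protein, one may stop lysosomal digestion with bafilomycin. Because the same proton pump operates in the Golgi, the drug probably also delays the protein's departure, and lysosomal delivery is underrated. Neither treatment confines itself to the step under study.

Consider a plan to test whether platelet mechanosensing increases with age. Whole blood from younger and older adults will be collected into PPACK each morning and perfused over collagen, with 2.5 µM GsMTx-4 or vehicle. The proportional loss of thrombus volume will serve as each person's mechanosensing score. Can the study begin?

The score is a with-and-without difference, and such differences absorb every action of the blocker. The counterpart of the stray spots is signalling through P2X1, an ATP-gated channel that supports thrombus growth. GsMTx-4 at this concentration reduces its calcium responses by about 40%. Scores can thus be inflated, and any age difference in P2X1 could pass for one in mechanosensing.

Shortening exposure, as in autophagy work, is not an established remedy here. Instead, block P2X1 fully with 1 µM NF449, verified against 10 µM α,β-methylene ATP in apyrase-treated washed platelets. Measure volumes with NF449 alone (N) and with NF449 plus GsMTx-4 (NG), and compare the age groups on 100 × (1 − NG/N).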